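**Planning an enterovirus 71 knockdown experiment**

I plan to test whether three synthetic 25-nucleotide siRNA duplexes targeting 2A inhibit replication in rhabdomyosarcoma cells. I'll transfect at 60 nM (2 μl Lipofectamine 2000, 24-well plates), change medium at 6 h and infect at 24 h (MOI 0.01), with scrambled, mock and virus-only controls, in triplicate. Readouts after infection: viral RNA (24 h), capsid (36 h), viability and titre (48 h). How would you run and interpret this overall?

I first ask whether 2A is a sensible target. The virus has one positive-strand RNA encoding a polyprotein, so cleavage within 2A should reduce all viral products. At MOI 0.01, several rounds of infection should amplify that effect.

Could 25-nucleotide duplexes at 60 nM protect cells by inducing interferon? They would have to induce a substantial response that the scrambled duplex does not. That seems unlikely with short synthetic duplexes in rhabdomyosarcoma cells, which tend to respond weakly. I also wonder about transfection toxicity lowering virus yield, but this lipid dose is ordinary, the medium is changed at six hours, and the mock and scrambled wells should reveal any sizeable effect.

I would run it as planned, checking each duplex against my strain's sequence and normalising viral RNA to a host transcript. I would read lower RNA at 24 hours, less capsid at 36 hours, and lower titre with better viability at 48 hours as sequence-specific inhibition, provided that scrambled and mock wells resemble virus-only wells. Agreement between two or three duplexes would be especially convincing. I would expect potency to vary and protection to be partial, and I would attribute it to destruction of viral RNA without inferring a particular role for the 2A protease.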